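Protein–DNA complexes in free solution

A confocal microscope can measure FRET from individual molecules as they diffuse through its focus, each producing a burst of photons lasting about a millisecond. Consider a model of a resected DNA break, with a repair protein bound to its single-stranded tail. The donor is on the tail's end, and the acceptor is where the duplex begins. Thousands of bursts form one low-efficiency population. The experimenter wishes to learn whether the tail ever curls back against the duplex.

Answering this requires moving the acceptor. A tip that approaches another part of the duplex can still give low FRET, however many bursts are collected. Keep the donor fixed and compare acceptors at the junction and about four and eight base pairs inward, each with bare and bound samples under identical conditions. A few base pairs carry the dye around the helix and may expose a high-FRET minority. The best position must be found empirically. One quiet construct shows only that no close approach between its two labeled sites was detected.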